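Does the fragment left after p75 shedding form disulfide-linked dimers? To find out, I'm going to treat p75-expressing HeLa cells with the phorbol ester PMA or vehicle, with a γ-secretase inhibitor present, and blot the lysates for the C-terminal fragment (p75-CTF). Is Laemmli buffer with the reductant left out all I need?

In cell lysates, p75-CTF can run as a heavy smear with little monomer when the buffer has no reductant at all. You could mistake such a lane for evidence that shedding yields almost no monomeric fragment. Adding 1% β-mercaptoethanol appears to get rid of the smear while leaving Cys257-linked dimer visible, so start there if your lanes smear.

To check it, split one dimer-containing lysate evenly, make the halves 0% and 1% final, and give them the same heating. Leave several lanes between them on one gel, since the reductant spreads sideways. The condition is usable if the smear recedes and the dimer, near 50 kDa, is no fainter. A separate aliquot in 5% serves as your reduced sample, in which a disulfide-linked band should collapse.

How much dimer survives 1% isn't established, so don't convert the bands into a percentage dimerized in cells. Nor is the condition established for full-length p75, which will also be on your blot. Quantify the fragment bands, and compare PMA with vehicle using exactly the same buffer and heating.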